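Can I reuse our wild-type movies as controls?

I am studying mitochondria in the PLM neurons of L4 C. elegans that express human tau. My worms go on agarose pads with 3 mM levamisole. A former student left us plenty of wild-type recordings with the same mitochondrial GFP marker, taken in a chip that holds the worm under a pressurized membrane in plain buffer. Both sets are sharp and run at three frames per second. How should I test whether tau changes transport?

Record both genotypes with identical immobilization, preferably in the chip without drug. In these neurons, 3 mM levamisole roughly doubles the fraction of mitochondria that move, even under a membrane, and cuts anterograde speed by about a quarter. Your planned comparison could make tau appear to mobilize mitochondria and slow them down even if it does nothing.

To find the size of the effect on your rig, do the following.

1. Divide wild-type L4s among chip alone, levamisole on pads, and chip plus levamisole. Use one pressure for both chip groups, and start with about 15 worms per group.

2. Keep the axonal region, movie duration, and movement cutoff constant. At your frame rate, at least 0.6 μm over five frames is workable. In every group, verify that stationary mitochondria jitter less than this and that the small, faint movers are equally visible.

3. For each worm, divide moving mitochondria by total mitochondria. Calculate flux per hour per 100 μm as 100 × number moving / (hours recorded × micrometers observed). Report fraction, flux, and speed separately, splitting the last two by direction.

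4. Run an ANOVA on the per-worm fractions, with corrected pairwise tests. If chip plus drug looks like the pads, levamisole accounts for the difference. If it looks like the chip alone, suspect the mounting. Flux is noisier, so use your pilot variance to choose its sample size.

5. If the tau experiment must use levamisole, give both genotypes the same dose for the same time, and leave out the old movies. Keep baseline and turnover measurements drug-free, since extra encounters between moving and stationary mitochondria may inflate turnover estimates.

The evidence covers just one neuron type, stage, and dose, and the mechanism is unknown. Repeat the check if you change cargo, drug, or concentration. Worms in a chip may also differ from crawling ones.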